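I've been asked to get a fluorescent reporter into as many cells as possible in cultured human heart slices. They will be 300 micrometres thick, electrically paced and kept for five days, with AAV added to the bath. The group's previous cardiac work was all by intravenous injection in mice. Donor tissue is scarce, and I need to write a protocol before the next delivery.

All our experience comes from another species and another route. A delivery vehicle that excels after travelling through an animal's circulation needn't excel when placed directly on cultured tissue. If it does badly, the failure is easily attributed to the specimen.

For a heart I would instinctively order AAV9, but its fame comes from animals, and it often disappoints in culture. I suspect that I'd get dim slices, decide that they were too thick, and waste tissue cutting thinner ones.

In human kidney cultures, AAV6 added to the medium far outperforms both AAV2 and AAV9. Nobody has established why, so I can't deduce the cardiac ranking from that. AAV6 can also lead in heart slices, however, which makes it my first candidate.

I'll compare all three with identical cassettes on adjacent slices, leaving one untreated. I'll estimate cell numbers from a spare slice and borrow the kidney starting conditions of 100,000 vector genomes per cell and 72 hours. Cross-sections stained for cardiomyocytes should show which capsid covers the most cells, and how deeply. Thickness and dose stay fixed until I have that answer.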